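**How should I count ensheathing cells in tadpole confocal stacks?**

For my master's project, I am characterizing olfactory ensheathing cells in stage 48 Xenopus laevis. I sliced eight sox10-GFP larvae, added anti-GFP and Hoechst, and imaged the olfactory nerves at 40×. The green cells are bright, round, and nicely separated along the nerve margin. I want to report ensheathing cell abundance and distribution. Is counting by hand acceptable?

**Best answer:** Manual counting is fine, but switch your marker to vimentin. Those few round cells have no established identity, and sox10-GFP misses the elongated wrapping cells despite enhancement.

Give fresh specimens a one-hour fixation, section horizontally at 300 µm, and leave them in 1:250 vimentin antibody over two nights at 4°C. Keep the Hoechst for counting. Look for fusiform cells whose processes ring dextran-traced axon bundles. There should be roughly 300 of these putative glia, spread through the nerve's depth. Not every lab's results agree, so try both stains on a few larvae first.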